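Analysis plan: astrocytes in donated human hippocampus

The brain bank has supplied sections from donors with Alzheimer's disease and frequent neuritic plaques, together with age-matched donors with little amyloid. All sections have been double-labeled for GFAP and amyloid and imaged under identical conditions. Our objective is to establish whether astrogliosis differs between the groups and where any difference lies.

Two outcomes will be reported side by side for the whole hippocampus and each outlined subregion. A single coverage value is insufficient, because reduced GFAP away from plaques could cancel or reverse the increase around them.

Total coverage will be the area above one fixed threshold, summed across a donor's sections and expressed as a percentage of summed region area. Clustered coverage will be calculated identically after small objects have been deleted from that same mask. We will not split objects or fill holes.

The size cutoff will be chosen before groups are compared. The mouse starting value of 1400 µm² will need recalibration, since human astrocytes are larger. An acceptable cutoff must reject most individual cells while sparing visible clusters.

Comparisons will be corrected for multiple testing. Elevated clustered coverage will be read as suggesting focal astrogliosis even where total coverage is lower, and the amyloid channel will show whether clusters lie at plaques.

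Support for opposing changes comes from mice and is inconsistent, so tests will be two-sided. We will review overlays and repeat the analysis at adjacent thresholds and cutoffs.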